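A dish of cultured brain vessel cells is also coated with the matrix that they secrete. When antibody-like proteins are selected on that dish, those gripping the matrix are recovered as apparent cell binders. Passing the library over bare matrix first helps to separate the two.

A cytosolic extract has hidden company as well. After a moderate spin, it still holds tiny transport vesicles, and protein sealed inside them is counted as free until ultracentrifugation removes it. In each case, being collected together is mistaken for being in the same place.

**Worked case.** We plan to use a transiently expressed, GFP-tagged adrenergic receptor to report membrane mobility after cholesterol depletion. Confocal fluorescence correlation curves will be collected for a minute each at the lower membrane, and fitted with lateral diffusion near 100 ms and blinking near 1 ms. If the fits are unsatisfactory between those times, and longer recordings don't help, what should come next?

The collection region again exceeds the object, so a second population may be absorbed into the description of the first. The focus, about 2 µm long, is the dish or the extract. The unnoticed companion is receptor on intracellular membranes, present even when no GFP has been cleaved off. Its diffusion falls near 1 ms. An exponential describes that motion poorly, exaggerates blinking, and assigns internal molecules to the surface.

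Physical separation would destroy the living sample, so the next step must be mathematical and optical. Fit a sum of slow 2D and fast 3D diffusion, multiplied by a photophysical factor started at 5–10 µs, and see whether the weighted residuals flatten. Then double the pinhole diameter in a few control and depleted cells. A diffusive decay should move later, whereas blinking should barely shift. If it moves, keep the 3D term and read membrane mobility from the slow term alone.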